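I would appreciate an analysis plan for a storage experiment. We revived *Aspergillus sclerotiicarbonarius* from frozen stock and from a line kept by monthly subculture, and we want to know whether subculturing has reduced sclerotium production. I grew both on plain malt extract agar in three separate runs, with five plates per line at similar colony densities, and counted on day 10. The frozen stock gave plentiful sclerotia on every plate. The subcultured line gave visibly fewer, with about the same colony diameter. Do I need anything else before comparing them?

Compare the two lines within each run, using the plates you have already counted. For each plate, divide the sclerotia on well-separated colonies by the number of those colonies. Average the five plates for each line, then divide the subcultured mean by the frozen-stock mean. Report all three ratios and their spread, treating the run as the independent replicate.

Extra preparation is needed when the reference culture itself makes no sclerotia, because a loss then cannot be seen. That happens with laboratory *A. niger*, which is why it is scored on malt extract agar supplemented with 1% Triton X-100. Your frozen stock produces plenty on plain agar, so your comparison already has a working baseline and there is no reason to add an inducer.

Similar diameters and densities make poor growth or crowding unlikely explanations for the difference. If the ratios are consistently below one, conclude that this subcultured line makes fewer sclerotia by day 10 on this medium. A later count would show whether it eventually catches up.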